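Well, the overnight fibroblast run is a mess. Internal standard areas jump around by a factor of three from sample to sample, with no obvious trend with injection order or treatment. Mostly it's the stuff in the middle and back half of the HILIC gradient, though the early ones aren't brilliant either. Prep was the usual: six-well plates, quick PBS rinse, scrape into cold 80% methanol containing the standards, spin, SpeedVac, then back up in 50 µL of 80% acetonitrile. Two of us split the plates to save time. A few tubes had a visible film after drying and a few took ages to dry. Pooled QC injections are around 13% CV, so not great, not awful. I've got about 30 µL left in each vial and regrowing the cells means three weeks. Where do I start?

Start with the data you already have, because the run may be salvageable. My best bet is variable PBS carryover. Salt suppresses the middle and late HILIC peaks most, and leftover rinse would explain both the films and the slow drying. The much tighter pooled QC points to differences between tubes more than to the instrument.

Plot internal standard areas by who prepared each plate, marking the filmy and slow tubes if you can. If you have full scans and a formate buffer, extract the sodium formate clusters at m/z 91, 159 and 227. Large salt signals in samples with low standards would be good evidence. Also check analyte to internal standard ratios, since replicates may agree well wherever you have a matching labelled standard.

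Next, take 5 µL from three bad and three good vials, dilute fivefold in 80% acetonitrile and inject alongside the pool. If the gap narrows, it's suppression, and you can rerun everything at that dilution. If it persists, add a labelled compound not already present to fresh aliquots. A low response still means suppression, while an even response points to losses during prep.

The likeliest such loss is incomplete redissolution, because polar metabolites dissolve poorly from a salty film into 80% acetonitrile. If you kept the tubes, add 10 µL of water, vortex, add 40 µL of acetonitrile, spin and see what you recover. Residual water or a salty droplet at the bottom of a vial could also contribute, so look for shifted peaks and separate layers. Keep the remaining extracts tightly capped at −80 °C.

I'd start backup cells today, but trust the existing results where matched ratios hold and peaks are well above noise. Next time, follow the PBS with a few seconds of cold 150 mM ammonium acetate, aspirate thoroughly with the plate tilted, and redissolve in water before adding acetonitrile. Split each treatment evenly between the two of you as well.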